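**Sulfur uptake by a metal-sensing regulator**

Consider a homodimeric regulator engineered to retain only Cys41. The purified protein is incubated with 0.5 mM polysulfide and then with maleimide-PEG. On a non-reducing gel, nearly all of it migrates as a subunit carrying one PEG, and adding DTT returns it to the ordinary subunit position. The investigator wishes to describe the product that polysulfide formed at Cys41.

Most people would measure the shifted band and call it persulfide. Yet labeling can break a sulfur bridge between subunits, so an entirely covalent dimer can give these same bands. They support sulfur incorporation without identifying the original form.

Reserve some treated protein without label, and run it alongside, unboiled and unreduced. From that lane's intensities, calculate the crosslinked fraction as dimer/(dimer + monomer). Monomer alone supports a persulfide or longer chain. Dimer that becomes PEGylated monomer suggests a cleaved bridge. Lacking this lane, report a DTT-reversible adduct consistent with either.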